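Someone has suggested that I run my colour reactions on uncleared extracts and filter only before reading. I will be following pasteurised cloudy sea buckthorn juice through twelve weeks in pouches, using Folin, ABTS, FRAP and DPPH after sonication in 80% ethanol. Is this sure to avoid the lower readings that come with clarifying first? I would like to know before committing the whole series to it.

Yes. In this juice, reacting first gives higher Folin, ABTS and FRAP readings. For Folin, expect prior clarification to cost between about a fifth and a third, despite the sonication. DPPH is less sensitive to timing: filtering first takes off under a tenth, and spinning first at 10,000 rpm takes off roughly another tenth.

What has not been demonstrated is that the higher numbers are more accurate. You would also need to split early and late extracts to learn whether the order changes your particular storage trend.

At each sampling, strain through 400 mesh cloth and give 1 mL of juice 30 min of sonication with 4 mL of absolute ethanol. Complete each reaction on the extract as it is, filter through 0.22 μm Nylon 66 and read. Be sure to filter standards and reagent blanks as well, because any ABTS or DPPH dye held on the membrane would look like antioxidant activity. Add a sample blank containing no colour reagent.

Adopt this order from week zero and keep it for all four assays.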